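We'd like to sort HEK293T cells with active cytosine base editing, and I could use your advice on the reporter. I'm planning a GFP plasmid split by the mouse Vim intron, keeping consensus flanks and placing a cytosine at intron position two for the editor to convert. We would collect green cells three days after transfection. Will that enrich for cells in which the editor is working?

Green cells arise when the transcript is spliced to encode intact GFP, and your plasmid will produce them without editing. With these flanks, it tolerates any lone substitution at either donor base. That isn't established generally for other introns or single-copy reporters, but it applies directly to yours.

Keep the cytosine and mutate position one too. Editing then yields a tolerated single mutant. Clone a few such designs and their edited forms, and transfect them without editor. Sort using one that starts at background and has a bright edited form.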